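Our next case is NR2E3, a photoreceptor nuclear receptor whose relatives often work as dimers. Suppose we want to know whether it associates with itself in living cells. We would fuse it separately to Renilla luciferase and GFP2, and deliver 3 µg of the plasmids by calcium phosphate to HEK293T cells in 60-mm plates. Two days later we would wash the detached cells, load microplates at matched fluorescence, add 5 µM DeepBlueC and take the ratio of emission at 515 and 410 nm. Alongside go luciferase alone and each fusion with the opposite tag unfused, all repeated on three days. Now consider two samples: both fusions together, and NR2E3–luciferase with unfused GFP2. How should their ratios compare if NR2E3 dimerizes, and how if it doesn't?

Luciferase oxidizing DeepBlueC emits near 410 nm, and can excite GFP2 to emit at 515 nm only within about 10 nm. Might overexpression bring the tags that close by chance? Appreciable random transfer between soluble proteins needs roughly hundreds of micromolar acceptor, well above usual expression even allowing for nuclear accumulation, and our unfused GFP2, which also enters the nucleus, estimates this background at matched fluorescence. So if NR2E3 dimerizes with its tags suitably placed, we expect both fusions together to give a clearly higher ratio on all three days, while the unfused GFP2 sample stays near luciferase alone. If it doesn't, we expect similar ratios, both close to that baseline.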